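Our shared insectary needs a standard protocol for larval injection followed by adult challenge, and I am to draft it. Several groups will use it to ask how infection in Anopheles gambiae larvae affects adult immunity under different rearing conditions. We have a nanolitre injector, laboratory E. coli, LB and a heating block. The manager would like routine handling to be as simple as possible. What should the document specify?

Specify live E. coli as the standard larval treatment. Heat-killing would simplify handling, but it could build a false negative into every project. In Anopheles gambiae, heated cells do about as little to adult loads as a sterile wound, while live cells bring them down by roughly 60–80%.

Write the steps as follows.

1. Divide early fourth instars from one cohort into live-bacteria, sterile-broth and untreated groups. Any heat-killed group is an additional comparison.
2. Inject the mesothorax with 69 nL of E. coli in LB, about 34,000 colony-forming units. Give broth controls the same volume.
3. Rear the groups separately, and inject live E. coli into the thorax of five-day-old adults.
4. Measure bacterial loads 24 hours later, and compare them with both challenged control groups within each sex.
5. Report a reduction as immune activation across life stages. Larval bacteria can carry over, so allow the word "priming" only when users show that immunity returned to rest before challenge.

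For users who must avoid larval infection, list 69 nL of 1 µm carboxylate-modified microspheres at 0.2% solids in phosphate-buffered saline. These lower loads by about 60% and should be reported as a particle treatment.

Your manager may ask whether all this is sure to work. You can rely on the live and microsphere recipes to lower adult loads in this species. A different killed preparation is only something to try, because the failure is known for one colony and one dose heated at 95°C for 10 minutes, and how far it extends is not established. Anyone proposing one should split a cohort among that preparation, the same culture live and sterile broth, and adopt it only if both preparations lower loads similarly relative to broth. Put that check in an appendix and issue the live recipe as the default.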